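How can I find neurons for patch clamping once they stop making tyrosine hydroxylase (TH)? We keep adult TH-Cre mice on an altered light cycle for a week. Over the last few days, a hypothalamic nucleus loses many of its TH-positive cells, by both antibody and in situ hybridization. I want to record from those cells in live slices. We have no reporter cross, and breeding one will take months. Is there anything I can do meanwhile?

**Best answer:** Your current mice may work. A Cre-dependent virus needs only enough Cre protein, which can outlast transcription or come from transcription too weak to detect. A negative TH stain therefore cannot tell you that a cell is out of reach.

Fix treated and control mice on the day you would inject. Stain for Cre with TH protein, and separately with Th transcript. For each mouse, divide Cre-positive, TH-negative cells by all Cre-positive cells. If treatment raises that fraction while total Cre counts hold steady, the affected cells are accessible. The controls matter because TH drivers can mark some TH-negative cells normally.

Then inject a Cre-dependent fluorescent herpes simplex vector at that time point and slice about three days later. AAV usually needs weeks to peak. Include Cre-negative mice to check leak. Patch fluorescent cells with biocytin, stain afterward, and keep the TH-negative recordings.

The evidence for retention comes from neonatal cortex, so let your own stain decide. If Cre has gone, inject earlier or breed the reporter.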